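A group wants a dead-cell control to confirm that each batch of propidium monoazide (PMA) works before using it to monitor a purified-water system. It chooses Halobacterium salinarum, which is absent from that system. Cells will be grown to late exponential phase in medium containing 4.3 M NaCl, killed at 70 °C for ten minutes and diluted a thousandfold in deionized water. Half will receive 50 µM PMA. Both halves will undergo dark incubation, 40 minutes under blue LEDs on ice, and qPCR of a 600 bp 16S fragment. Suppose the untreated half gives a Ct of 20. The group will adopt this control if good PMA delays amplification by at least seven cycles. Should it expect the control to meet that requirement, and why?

Follow the cells through the procedure. Halobacterium salinarum has no rigid peptidoglycan wall, and its protein coat needs concentrated salt to hold together. After heating and a thousandfold dilution in deionized water, the cells should burst, leaving their DNA exposed. Whether the heat alone killed every cell therefore hardly matters.

Salt is the obvious worry, since high concentrations weaken the binding of positively charged PMA to DNA. But the dye is added after dilution, when 4.3 M has become 4.3 mM. That is far too little to interfere seriously, and the potassium inside the cells disperses when they burst.

Could the red pigments shade the dye, or could the DNA exhaust it? At this dilution the suspension should be practically clear, and 50 µM PMA is a large excess over the available binding sites. Forty minutes under blue LEDs should give ample activation, while the ice limits heating. Any damage from light alone affects both halves.

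Next consider the measurement. Seven cycles corresponds to about a 128-fold reduction, so slightly more than 99 percent of the templates must be disabled. A 600 bp target helps, because it offers many places for a modification to stop the polymerase. Multiple genome copies raise the starting signal in both halves without changing that ratio. Starting at Ct 20, the treated half need only reach 27, comfortably within the usual working range.

Does bursting spoil the control? It means the test cannot show how well PMA enters dead bacteria that retain their envelopes. However, the stated job is to confirm that a batch of dye binds DNA and blocks amplification after illumination, and exposed DNA serves that purpose.

The group should expect the control to meet the requirement and should proceed as planned, including a no-template reaction to make sure background does not limit the measured delay. I am quite confident, because accessible DNA, low salt and a long amplicon all favor strong suppression.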